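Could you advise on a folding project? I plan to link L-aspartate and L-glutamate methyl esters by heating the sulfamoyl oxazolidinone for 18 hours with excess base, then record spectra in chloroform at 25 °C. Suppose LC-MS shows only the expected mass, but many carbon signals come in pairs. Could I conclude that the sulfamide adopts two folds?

Symmetrical byproducts are the usual worry, but their different masses would have shown up. My concern is that your molecule passes through harsh processing before you see it, and processing can manufacture variety that looks intrinsic. When PCR copies two splice forms together, long and short strands pair into hybrids that pass for new forms on a gel.

Your second "fold" could likewise be made in the flask, probably by deprotonation and inversion at an α-carbon. You would be crediting one compound with the signals of two.

So no. Evidence is thin, but even the published hot, basic procedure can give diastereomer mixtures, so doubled spectra are an outcome to plan for. Spike in a reference made with one D partner, which should enlarge one set if this is the explanation. Make both reference and sample through the sulfamoyl chloride, formed with 3.3 equivalents of sulfuryl chloride and no base. Add triethylamine to the coupling on ice, stir for just 30 minutes at room temperature, and check the ratio again.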